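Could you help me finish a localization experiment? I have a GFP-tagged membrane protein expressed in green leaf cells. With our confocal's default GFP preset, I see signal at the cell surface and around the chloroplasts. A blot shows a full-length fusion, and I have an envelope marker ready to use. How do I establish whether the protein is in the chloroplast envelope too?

The usual approach is to overlay the green ring with the marker, but this assumes that the ring is GFP. Under standard GFP settings, chloroplasts can produce a green rim through autofluorescence. Neither its shape nor chlorophyll's red emission peak excludes that. Sharper images, marker overlap and your blot all leave the emitter unidentified.

1. Image cells without GFP at identical power, gain and display settings. Any rings reveal background and its brightness on your system.
2. Make the decisive measurement by imaging fluorescence lifetime in the green channel. Compare the rim with the labeled cell surface and the chloroplast interior. Expect roughly 2–3 ns for GFP and usually less for autofluorescence, but rely on your own references. If you lack the hardware, collect spectra and unmix them using GFP and unlabeled chloroplasts as references.
3. Scan excitation and emission wavelengths, then reimage where GFP most exceeds background. Try 482 nm excitation with detection at 525–542 nm first, adjusting for your instrument.
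4. Confirm that the surface GFP stays bright. Treat the ring as autofluorescence if it vanishes while the surface persists, or if it lacks GFP's lifetime.
5. If the ring passes, use your marker or immunogold labeling to separate the envelope from neighboring membranes and cytosol. Envelope proteomics adds little, because plasma and vacuolar membranes can contaminate the fractions.

Until then, report the surface location and describe the rim as possible autofluorescence. The evidence for this artifact is limited and qualitative, so your own controls matter. Some proteins really occupy the envelope, and a negative image cannot exclude a small amount. Even a confirmed location would not show that your protein transports anything there.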